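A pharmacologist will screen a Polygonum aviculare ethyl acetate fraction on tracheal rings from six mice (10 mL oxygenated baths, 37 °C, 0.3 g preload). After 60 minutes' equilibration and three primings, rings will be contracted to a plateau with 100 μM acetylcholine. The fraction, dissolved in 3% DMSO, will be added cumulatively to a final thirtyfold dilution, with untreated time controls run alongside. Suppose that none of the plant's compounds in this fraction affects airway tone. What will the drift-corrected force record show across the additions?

Let's start with the transducer, which reports force whatever its cause. With the plant compounds inactive, we are left with the solvent, the added volume and the passage of time.

DMSO can relax precontracted smooth muscle, and untreated time controls would not subtract that effect, so we need its concentration at the tissue. The 3% describes the stock. After thirtyfold dilution, the bath reaches only 0.1%, about 14 mM, and earlier additions give less. Appreciable relaxation generally takes something around 1% or more, so we have roughly a tenfold margin, in a muscle that is being driven hard.

Next we add up the volume. About 0.34 mL goes into 10 mL, lowering acetylcholine from 100 to about 97 μM. That is on the upper, shallow part of its concentration–response curve, where a 3% change barely moves force. The plateau may also fade through hydrolysis or desensitization, but the time controls share that fade, and the correction removes it.

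We should therefore see an essentially flat corrected record, staying near 100% of the acetylcholine plateau within ordinary ring-to-ring scatter. There may be brief pipetting blips, but there should be no meaningful stepwise relaxation across the additions.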